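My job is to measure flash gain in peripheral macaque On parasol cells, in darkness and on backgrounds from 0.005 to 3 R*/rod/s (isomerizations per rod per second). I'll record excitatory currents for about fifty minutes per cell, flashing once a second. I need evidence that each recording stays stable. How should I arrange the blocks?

I can dismiss bleaching, since these levels barely touch a rod's pigment. But any block I repeat will follow a different treatment each time, and living material can stay altered after a treatment ends. A cancer line kept in low serum can barely form colonies even once full serum is restored, for reasons unknown.

Switching off my background would be like restoring the serum: the conditions return, but perhaps not the cell's state. Weak parasol responses are suppressed in darkness, and apparently less so after exposure. That rise could cancel real rundown, and I'd keep bad data.

So darkness won't be my check. Its gain is nonlinear, history-dependent and slightly under the peak. I'll collect it first, in fresh tissue, at several flash strengths. Next I'll establish a reference at 0.05 R*/rod/s, a working choice where responses are linear. I'll revisit it with unchanged flashes after every background and exclude stretches with lasting shifts.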